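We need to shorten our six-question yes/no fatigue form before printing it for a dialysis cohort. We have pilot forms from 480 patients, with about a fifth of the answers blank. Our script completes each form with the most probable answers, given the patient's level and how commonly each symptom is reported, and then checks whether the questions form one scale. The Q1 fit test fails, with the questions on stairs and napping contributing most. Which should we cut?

Cut neither yet, because your script could have produced that failure. Choosing the most probable answer turns a smooth probability into a step, making filled cells fixed functions of the other answers. Refitting does not absorb this. With a fifth missing, Q1 can reject a correct Rasch model about half the time or more, even when blanks fall randomly.

1. Restore the blanks and fit the Rasch model to all observed answers by marginal maximum likelihood. Take item difficulties from this fit.
2. Repeat Q1, allowing for mild over-rejection. Cross-check fit on complete forms, but distrust their parameter estimates, since exhausted patients may skip more.
3. Simulate datasets from the fitted model. Delete a fifth of the answers, both randomly and preferentially among the most fatigued, and run your old and new analyses. Compare rejection rate, scalability H, reliability, latent variance and difficulty spread with the undeleted results. Evidence on the distortion's size is narrow, so this check matters.

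Remove a question for misfit only if the problem survives. Otherwise, shorten by clinical content and coverage of the difficulty range.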